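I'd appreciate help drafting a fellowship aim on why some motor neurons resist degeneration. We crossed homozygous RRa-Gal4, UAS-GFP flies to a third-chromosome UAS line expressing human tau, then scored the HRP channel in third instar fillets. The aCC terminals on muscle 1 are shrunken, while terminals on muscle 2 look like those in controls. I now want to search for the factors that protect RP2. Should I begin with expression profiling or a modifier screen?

First establish that RP2 received a comparable amount of tau. Your offspring inherited the driver-GFP chromosome from one parent, and such third instars should be treated as aCC-only. Detectable RP2 labeling, on muscles 2, 9 and 10, generally takes two copies. The apparent resistance could therefore reflect low expression, leaving either search with nothing protective to find.

Start by inspecting GFP in the existing genotype. Terminals on those three muscles that show HRP without GFP would support this explanation, although weak or earlier expression remains possible. This check matters because the evidence for the copy effect is limited and laboratories disagree.

Next, recombine UAS-tau onto the driver-GFP chromosome in females, and verify all three transgenes. Cross the recombinant to the homozygous driver stock. If it is balanced over TM6B with Tubby, dissect the non-Tubby larvae, which carry two drivers and one tau insertion. Use driver homozygotes as controls.

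Finally, measure tau separately in aCC and RP2, and rescore only terminals traceable to each. Propose the search for protective factors if RP2 remains intact at tau levels that damage aCC.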